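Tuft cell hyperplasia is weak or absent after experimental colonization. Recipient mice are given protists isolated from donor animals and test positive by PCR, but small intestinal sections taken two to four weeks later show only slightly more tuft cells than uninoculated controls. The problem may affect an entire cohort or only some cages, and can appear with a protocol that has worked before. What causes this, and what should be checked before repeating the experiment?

The likeliest cause is low protist burden. PCR detects even light colonization, and stool copy numbers can hold steady while the cecal population falls, so measure burden in cecal contents. Poor inoculum viability is a common reason, especially if cages gavaged last respond least. Use fresh cecal contents, wash in cold PBS, and give about 1 to 2 million motile trophozoites within an hour or two.

Next, consider diet and microbiota. Tritrichomonas depends on fermentable fiber, so purified diets or a chow change can reduce colonization and succinate output. Restore the previous chow and vendor, and mix bedding beforehand if cages differ.

Check the donors and controls too. Protist species differ in their ability to induce tuft cells, so confirm identity by ITS sequencing and use donors with proven hyperplasia. Screen donors and affected cages for Entamoeba muris, which can lower Tritrichomonas burden. Test controls by PCR, since accidental colonization raises the baseline. Also confirm that recipient strain is unchanged and that sections came from the distal ileum.

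Before repeating, pilot a few mice with protists, plain water, or 150 mM sodium succinate in drinking water for a week. Count DCLK1-positive cells alongside a known positive section, and count cecal protists at three weeks. A response to succinate alone implicates colonization or metabolite production, while failure of both implicates the host or staining. If gavage remains unreliable, cohouse recipients with proven donors.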